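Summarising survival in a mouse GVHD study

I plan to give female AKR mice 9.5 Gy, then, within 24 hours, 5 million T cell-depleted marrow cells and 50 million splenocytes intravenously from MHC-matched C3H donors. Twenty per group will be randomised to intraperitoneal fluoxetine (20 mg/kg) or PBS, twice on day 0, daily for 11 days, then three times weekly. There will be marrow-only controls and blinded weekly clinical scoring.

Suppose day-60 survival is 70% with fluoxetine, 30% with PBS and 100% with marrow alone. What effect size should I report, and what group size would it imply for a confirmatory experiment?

Each mouse experiences irradiation, infusion and repeated injections, so deaths could reflect the procedure. However, complete marrow-only survival argues against lethal conditioning, and PBS recipients share the handling. Donor T cells still encounter minor histocompatibility antigens despite MHC matching, making GVHD the likely cause of death. Fluoxetine may briefly suppress activity and feeding, but that would affect clinical scores more readily than create eight extra survivors.

The remaining concern is precision. Survival of 14/20 versus 6/20 supports a benefit, but its true size could be appreciably smaller, which matters when planning confirmation.

The effect to report is a 40 percentage point increase in day-60 survival, with a 95% confidence interval of roughly 9 to 62 points, and a relative risk of death of 0.43. Kaplan–Meier curves and a hazard ratio from the actual death times should accompany it; proportional hazards would imply about 0.30. Confirming 70% versus 30% with 80% power at two-sided 5% significance requires about 24 mice per group, or about 30 for an exact test. Using roughly 42–50 per group would also cover a more modest true result of 60% versus 30%.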